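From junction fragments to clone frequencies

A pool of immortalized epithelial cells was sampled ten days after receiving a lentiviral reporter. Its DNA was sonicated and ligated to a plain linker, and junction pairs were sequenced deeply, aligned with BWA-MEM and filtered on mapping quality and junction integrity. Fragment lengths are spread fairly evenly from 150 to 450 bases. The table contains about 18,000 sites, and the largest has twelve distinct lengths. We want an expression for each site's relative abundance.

The telling detail is that the largest site occupies only twelve of roughly 300 available lengths.

Each recovered junction molecule has one end fixed by the vector and another set by random shearing. PCR copies retain that length, so counting distinct lengths removes duplicates. It loses information only when independent molecules happen to break at the same position.

Suppose a site contributes n molecules across L equally likely lengths. A given length remains empty with probability (1 − 1/L)^n, so the expected number observed is

D = L[1 − (1 − 1/L)^n].

As n approaches or exceeds L, D flattens. That is why dominant clones are underestimated, often despite correction, and are better counted with molecular tags.

For small n, however, expansion gives

D ≈ n[1 − (n − 1)/(2L)].

With n near twelve and L near 300, the shortfall is about 2% of the count, far below sampling noise. Ordinary length counting is therefore sound here. Merge positions within about seven bases, count the distinct lengths at each site, and report that count divided by the sum over all sites.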